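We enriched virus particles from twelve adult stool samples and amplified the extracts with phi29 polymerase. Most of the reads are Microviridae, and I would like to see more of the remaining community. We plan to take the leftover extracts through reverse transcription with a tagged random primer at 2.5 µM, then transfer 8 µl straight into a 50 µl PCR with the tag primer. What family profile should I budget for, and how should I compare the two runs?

The usual approach is to blame phi29 and expect few Microviridae without it, but that overlooks primer carryover. Reverse transcriptase also copies single-stranded DNA (ssDNA), and leftover tagged primer can plausibly supply the second tag during PCR. Your protocol, called SISPA, recovers ssDNA viruses without a separate second-strand step.

Carryover is at most the primer concentration times the transferred volume, divided by the PCR volume. Here, 2.5 µM × 8/50 gives 0.4 µM, an ordinary working concentration. Budget for a similar or somewhat higher Microviridae share.

Map reads to your assemblies plus a gut virus catalog that includes RNA viruses. Compare families and genome types within each donor, then repeat without Microviridae and Caudoviricetes to expose smaller differences.

Agreement between runs will not establish true abundance, because both may favor ssDNA. For that, use quantitative PCR on unamplified extract. The evidence is thin and results differ among labs, so pilot a few samples with known single- and double-stranded spike-ins before committing all twelve.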